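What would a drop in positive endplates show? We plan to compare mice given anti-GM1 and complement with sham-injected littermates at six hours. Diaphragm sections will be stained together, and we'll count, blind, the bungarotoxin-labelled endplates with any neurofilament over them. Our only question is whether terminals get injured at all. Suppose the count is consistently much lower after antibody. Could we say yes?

Best answer: You are letting a stain speak for a structure that has had time to break down, and labels often outlive their owners. Radioactive metal from dead injected cells, for instance, goes on circulating and exaggerates their survival on scans. After anti-GM1, neurofilament fragments can likewise remain and make damaged terminals count as positive.

That may well happen in your mice, but it can only shrink the drop. It misleads when retained staining is taken as evidence of health, and your conclusion would rest on staining that has vanished.

So yes, you could. Run the count as planned, compare the groups with mice as replicates, and report the loss as evidence of terminal injury.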